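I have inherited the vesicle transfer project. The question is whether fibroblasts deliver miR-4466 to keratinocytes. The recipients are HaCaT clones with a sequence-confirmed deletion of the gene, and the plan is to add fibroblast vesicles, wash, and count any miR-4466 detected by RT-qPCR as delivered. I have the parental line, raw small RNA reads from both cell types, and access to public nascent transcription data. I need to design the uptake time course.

The design assumes that recipients cannot make this RNA, but the genotype only tells me the chromosome 6 hairpin is gone. Chance matches number roughly 2G/4^L for genome size G and sequence length L, or about 0.09 for a human 18-mer, and more with biased composition. Older assemblies also lack most ribosomal DNA (rDNA), whose 5′ external transcribed spacer contains this sequence. I could mistake homemade RNA for cargo.

First, I'll search a telomere-to-telomere assembly using just the mature sequence, as the annotated flanks might belong to the wrong place.

Second, I'll realign the raw reads without discarding multimappers or rDNA. For counting, I'll use one full repeat of about 45 kilobases, intergenic spacer included, plus the annotated locus and housekeeping controls. Hundreds of copies collapse onto that unit, inflating its apparent signal.

Third, I'll inspect strand-specific PRO-cap starts and PRO-seq 3′ ends for matching boundaries, telling loci apart by reads that run past the shared sequence. Ribosomal precursor transcription will drown the run-on signal within the spacer. There I need NET-seq made with α-amanitin and rRNA depletion, showing reproducible peaks about 50 nucleotides wide with predicted hairpins. I'll confirm boundaries in a second cell type.

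Fourth, and most important, I'll measure mature RNA in untreated clones and parental cells, against a synthetic RNA pool without miR-4466. The fraction surviving is mature output from other sources divided by total mature output, which I can approximate as clone over parent after blank subtraction. Copy number cannot predict it, since many repeats are silent. Dicer or Microprocessor depletion won't provide a negative either, as these RNAs often persist.

The literature is divided, and transcription doesn't prove that rDNA supplies mature RNA, so either outcome is possible. If my clones read blank, the time course can proceed. Otherwise, I'll need labelled donor RNA to recognise delivery.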